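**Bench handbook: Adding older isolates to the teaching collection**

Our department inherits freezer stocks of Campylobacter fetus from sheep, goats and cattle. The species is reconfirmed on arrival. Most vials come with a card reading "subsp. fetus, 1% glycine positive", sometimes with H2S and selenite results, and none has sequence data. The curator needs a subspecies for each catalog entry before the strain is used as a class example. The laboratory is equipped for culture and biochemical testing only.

The cards record just one glycine concentration, and it is one at which both subspecies can grow. Tolerance in subsp. *venerealis* reaches 1.1%, so an inherited *fetus* label needs evidence of growth above that level.

1. **Enter the stock provisionally as "*C. fetus*, subspecies undetermined; *venerealis* not excluded".** This keeps an unsupported name from spreading.
2. **Make agar containing 0, 10, 11, 12, 13 and 15 g of glycine per liter.** These give 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. The three strongest plates supply what the card lacks. Count blood in the liter, because small dilution errors shift such close steps.
3. **Inoculate in duplicate at McFarland 1, and incubate microaerobically for about three days at 36–37°C.** Uniform conditions make endpoints comparable.
4. **Include genetically identified *fetus*, classical *venerealis* and biovar intermedius.** Each must grow at 0%, with only *fetus* exceeding 1.1%. This local check matters because the boundary is lightly tested and the spacing is unvalidated.
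5. **Note the strongest plate showing clear growth.** On this series, a *fetus* entry requires at least 1.2%.
6. **Test selenite reduction and H2S production in cysteine medium.** These separate intermedius from classical *venerealis*, although they cannot separate it from *fetus*. Disregard growth at 42.5°C, which varies.
7. **Assign a presumptive name.** A stock positive in both reactions is *fetus* if it exceeds 1.1% and intermedius if it does not. One negative in both that does not exceed 1.1% is classical *venerealis*. Retest or refer doubtful growth and other profiles.
8. **Catalog the concentrations used, and refer every presumptive *venerealis*.** It causes notifiable cattle disease and needs genetic confirmation. ISCfe1 marks the subspecies, while *tcyB* is retained in intermedius and lost in classical strains. Rare marker exceptions call for genome phylogeny.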